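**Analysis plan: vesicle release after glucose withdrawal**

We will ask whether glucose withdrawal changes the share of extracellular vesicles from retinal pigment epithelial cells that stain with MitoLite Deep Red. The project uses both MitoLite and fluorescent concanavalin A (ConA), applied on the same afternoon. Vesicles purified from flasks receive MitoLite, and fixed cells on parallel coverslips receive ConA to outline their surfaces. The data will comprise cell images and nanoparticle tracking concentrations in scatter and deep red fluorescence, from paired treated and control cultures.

Tracking data arise as particles diffuse through a laser beam. Scatter mode counts those that deflect enough light, while fluorescence mode counts those carrying enough dye to be seen. The ratio therefore depends on both the particles and the conditions in the staining tube.

One such condition is co-incubation with ConA, which can hide nearly all MitoLite-positive particles. When the two share a sample, MitoLite should go in first and each channel should be compared with its single stain. In this project, ConA goes only on the coverslips. The vesicles never encounter it, so ordinary single-dye staining and analysis are appropriate.

1. We will titrate MitoLite on these vesicles and select a nonsaturating dose that yields no particles in buffer alone.
2. We will adjust each preparation to about 1 × 10¹⁰ particles/mL in PBS and combine 10 µL with 1 µL of working solution.
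3. All samples will stand for the same period, about two hours, at room temperature away from light. We will then make them up to 1 mL with PBS and measure them with fixed settings for each mode.
4. An unstained portion will provide reference sizes and counts for detecting aggregation. A stained portion exposed to 0.5% NP-40 for 30 minutes before dilution will test whether the signal depends on membranes.
5. The outcome will be the fluorescent concentration divided by the scatter concentration. Repeated readings will be averaged within each preparation.
6. We will subtract the control value from the treated value within each independent pair and report the mean difference with its confidence interval.

The images will be analyzed separately for cell shape. A small MitoLite-positive fraction that passes the routine controls will be reported as observed, with no adjustment for ConA.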